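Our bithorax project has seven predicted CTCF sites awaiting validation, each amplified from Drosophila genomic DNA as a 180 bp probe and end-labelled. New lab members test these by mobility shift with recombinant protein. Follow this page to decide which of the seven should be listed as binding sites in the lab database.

1. Choose the whole protein for all seven probes, because CTCF's isolated eleven-finger domain may leave true sites unshifted.
2. Purify it from E. coli as a GST fusion and check its integrity. Active protein is obtainable, so precautionary truncation is unnecessary.
3. List full-length shifts as binding when GST-only and unrelated-probe lanes are clean, even if the fingers fail.
4. Mark fingers-only failures "unresolved", as the construct may be responsible.
5. Reserve "nonbinding" for probes that remain free across full-length concentrations that shift a known site, which guards against inactive protein.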